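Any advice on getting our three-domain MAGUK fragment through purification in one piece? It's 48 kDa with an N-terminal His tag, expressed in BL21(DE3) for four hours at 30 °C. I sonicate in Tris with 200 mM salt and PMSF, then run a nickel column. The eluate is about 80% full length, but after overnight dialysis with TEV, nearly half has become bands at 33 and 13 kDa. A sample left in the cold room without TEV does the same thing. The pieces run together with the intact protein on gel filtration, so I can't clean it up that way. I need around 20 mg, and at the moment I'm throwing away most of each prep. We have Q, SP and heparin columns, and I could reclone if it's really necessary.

Your best bet is a trace E. coli protease coming through the nickel step and nicking an exposed loop or linker overnight. The sample without TEV clears the TEV, and the pieces probably comigrate because they remain folded together. I'd remove the protease before any long incubation, and hold off on recloning.

Lyse cold with an EDTA-free inhibitor cocktail as well as fresh PMSF, which decays quickly in water and misses metalloproteases. Wash the nickel column with 20 column volumes containing 500 mM NaCl and 20 to 30 mM imidazole, then add 2 mM EDTA to the eluate.

Run ion exchange that same day. Dilute or desalt to about 75 mM salt and elute with a gradient to 600 mM over 20 column volumes. Use Q at pH 8 if the protein is acidic, or SP around pH 6.5 to 7 if it's basic. Heparin is worth trying if neither resolves it, and a shallow gradient may also separate the nicked form. Then cleave for two to three hours in the cold with about 1:20 TEV by weight, keeping EDTA and 1 mM DTT present, check completion, gel filter and freeze. If the tag is harmless in your assay, skip cleavage.

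Before scaling up, leave aliquots of your current eluate overnight with no addition, EDTA, cocktail, or both, alongside some ion-exchanged material. One gel will show what protects it. Also run cells boiled directly in sample buffer on an anti-His blot. If the initial 20% is already clipped there, express at 18 °C overnight.

If clipping persists, get intact masses of the fragments to locate the cut. In a MAGUK, the flexible hinge between the SH3 and GK domains is a good suspect. You could then alter or shorten that loop, provided it isn't needed for the binding you study. Moving the tag is unlikely to help, since the pieces stay associated.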